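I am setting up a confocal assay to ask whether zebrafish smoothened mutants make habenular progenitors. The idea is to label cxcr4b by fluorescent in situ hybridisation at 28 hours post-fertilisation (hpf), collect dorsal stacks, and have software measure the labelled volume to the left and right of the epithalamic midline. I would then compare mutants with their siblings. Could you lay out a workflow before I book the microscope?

Book it for embryos fixed at 36 hpf, with a second session for 48 hpf. Age matters more here than any imaging setting.

At 28 hpf your software will find two cxcr4b patches beside the midline, and these occur even with defective Smoothened. Their position suggests pineal projection neurons, though that identity is unproven. Recognisable habenular expression in a wild type is then either missing or confined to a few cells on the left. You could therefore measure both patches precisely and still pass an affected embryo as normal.

1. Raise mutants and siblings together, and fix a portion at each of the two later stages. Match them by morphology as well as by the clock, since slow development can imitate loss.
2. Hybridise the 36 hpf embryos for cxcr4b in one batch. A single probe is enough.
3. Collect stacks through the whole epithalamus with fixed settings, and image an eye from each embryo.
4. Check that siblings have clear lateral habenular domains and that mutants have eye signal, which may be fainter. Repeat the stain if either is missing.
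5. Outline the left and right habenular regions, keeping the pineal in a separate outline. Inspect the masks so that the software does not substitute the nearest bright object for a missing domain.
6. Measure each side, and classify expression as normal, reduced or absent relative to siblings.
7. Stain the 48 hpf embryos for brn3a to assess habenular neurons, using tectal labelling to verify the stain.

Record your allele too. The early patches are known to persist in b641 and the later loss is established in hi229, so treating them as one sequence of events is an inference across alleles.

Use lateral cxcr4b volume at 36 hpf as your main measurement, and report a habenular defect when brn3a confirms it.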